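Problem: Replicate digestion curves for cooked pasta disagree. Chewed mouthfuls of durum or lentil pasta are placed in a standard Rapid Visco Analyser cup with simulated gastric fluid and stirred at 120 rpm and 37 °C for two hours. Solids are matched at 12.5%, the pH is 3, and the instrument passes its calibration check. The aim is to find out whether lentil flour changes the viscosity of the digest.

Likely cause: The pasta may be circling with the paddle as one clump, because the smooth cup offers nothing to break it against. Stop a run and look. Even a tidy curve can come from an unmixed sample.

Remedy: Fix three plastic baffles, each 1 × 1 × 50 mm, upright on the inner wall at 120° intervals. Retain the standard paddle, leaving a gap of about 1 mm. Cutting the blades down probably worsens the mixing. Confirm that the paddle clears the strips and that they stay attached in warm acid.

Afterwards: Log every second without smoothing, and compare the pastas by their final baselines. Expect short spikes, probably from pieces caught between blade and baffle. Their disappearance indicates relative disintegration speed, but they cannot count or size the pieces.

Limits: Readings from a modified cup are comparative. The arrangement comes from limited work on other cereal foods, and firm pasta could jam it. Watch a pilot run, then neutralise with bicarbonate and wet-sieve the same day to confirm breakdown.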